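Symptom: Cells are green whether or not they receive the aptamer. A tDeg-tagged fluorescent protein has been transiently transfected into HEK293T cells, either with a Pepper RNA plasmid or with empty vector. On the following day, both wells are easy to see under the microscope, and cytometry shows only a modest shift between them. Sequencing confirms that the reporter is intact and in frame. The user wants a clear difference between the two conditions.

Likely cause: The reporter is being made faster than the cell can degrade it, so it accumulates without Pepper. Reducing the exposure dims both wells and cannot restore contrast.

Remedy: Change the promoter first. Even EFS, although weaker than full CMV, can leave controls bright and activation near twofold. Move the reporter to UbC, where roughly tenfold is a reasonable hope, and build a miniCMV version alongside it. The latter should also be nearly dark, but its lower output limits the signal.

Test each with and without Pepper at your intended readout time, keeping aptamer expression comparable. Divide mean fluorescence with Pepper by mean fluorescence without it, and state whether you subtracted autofluorescence, which raises the ratio. Keep the highest ratio that comes with a nearly dark control and a usable signal.

If the glow persists, compare transcript levels by qRT-PCR and check the degron against an untagged reporter with the same promoter. Overload is an inferred explanation, and this promoter guidance rests on limited evidence, so let your own comparison decide.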